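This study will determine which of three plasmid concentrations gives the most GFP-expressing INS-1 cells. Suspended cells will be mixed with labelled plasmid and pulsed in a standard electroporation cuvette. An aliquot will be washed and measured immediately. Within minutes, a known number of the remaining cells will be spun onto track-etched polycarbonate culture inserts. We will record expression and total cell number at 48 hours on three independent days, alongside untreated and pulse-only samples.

We will compare concentrations directly, using the number of expressing cells per cell seeded and treating day as a block. Membrane chemistry can limit delivery when freshly spun cells are pulsed through nanopores, probably because they must adhere quickly to seal them. That arrangement calls for alumina-coated membranes. Here, pulsing takes place in a cuvette before the cells touch the polycarbonate, so delivery requires no seal against a pore. We will therefore keep the usual inserts for every group and proceed without a coating comparison.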